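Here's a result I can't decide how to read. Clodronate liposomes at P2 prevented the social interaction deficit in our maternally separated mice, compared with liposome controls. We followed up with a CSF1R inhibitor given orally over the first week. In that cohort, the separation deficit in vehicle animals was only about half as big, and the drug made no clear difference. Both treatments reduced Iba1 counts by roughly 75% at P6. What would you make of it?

I'd suspect the first deficit was partly procedural. Microglia engulf empty liposomes, which at P2 may add a second challenge, as may anesthesia and injection. Clodronate could then prevent a deficit the procedure helped create. That's unproven, but for now claim rescue only relative to liposome controls.

Alternatively, daily oral dosing shrank the second deficit, by stressing the controls or buffering the separated pups, leaving little to rescue. Compare raw scores across cohorts to see which group moved, and check whether the confidence interval for the drug's effect still includes full rescue. If so, that experiment is inconclusive.

If it excludes rescue, the treatments may really differ. Equal counts at P6 can hide differences in onset, region and repopulation, and the inhibitor also acts peripherally.

I'd next compare undosed, oral vehicle, saline-injected and control liposome pups under both rearing conditions. A deficit enlarged only by liposomes implicates them, while one enlarged equally by saline implicates the procedure. Then repeat the depletion with enough litters to test the interaction, adding Iba1 counts at P3 and P10.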